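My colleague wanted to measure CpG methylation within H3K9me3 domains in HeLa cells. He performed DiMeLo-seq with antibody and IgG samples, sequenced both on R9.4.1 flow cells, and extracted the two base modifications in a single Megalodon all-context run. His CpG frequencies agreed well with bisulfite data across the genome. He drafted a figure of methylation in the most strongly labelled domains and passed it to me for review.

The CpGs need to be called again before this figure is used. Added 6mA disturbs the signal around them, and the all-context model copes poorly even though it outputs both modifications. Most of the genome carries little label, so overall agreement offers scant reassurance about the domains he plotted.

He should return to the raw signal and use Nanopolish or nanoHiMe. Both rely on hidden Markov models and lose little CpG accuracy near 6mA, whether or not they model it. With Nanopolish, he should index the reads, run `call-methylation` on the alignments, and divide the number of calls with log-likelihood ratios ≥ 1.5 by the number scoring either ≥ 1.5 or ≤ −1.5.

His adenine probabilities remain useful. He can average them in roughly 50-bp windows, choose a threshold against IgG, and attach them to the new CpG calls by read and position.

Evidence on this weakness is sparse and does not show which way the errors run. He should repeat the bisulfite comparison within and beyond the domains, reporting mean signed differences alongside correlations.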